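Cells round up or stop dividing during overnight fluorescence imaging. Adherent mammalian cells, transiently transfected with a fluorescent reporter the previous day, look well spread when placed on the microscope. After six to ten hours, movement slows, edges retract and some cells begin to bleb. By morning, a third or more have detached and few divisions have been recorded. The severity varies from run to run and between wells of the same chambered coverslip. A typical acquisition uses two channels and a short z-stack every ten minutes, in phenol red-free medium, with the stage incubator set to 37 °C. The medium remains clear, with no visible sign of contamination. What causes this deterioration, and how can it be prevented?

Phototoxicity is the most likely cause. Damage from repeated z-stacks accumulates over hours, and division often fails before bleaching is obvious. The variation between wells suggests that expression level or evaporation also contributes.

The quickest test is one overnight run with transfected and untransfected wells, each containing fully imaged fields and distant fields viewed only at the start and end. Keep a duplicate chamber in the tissue culture incubator. The pattern of damage then points to the cause.

1. If only imaged fields deteriorate, reduce the light dose. Start with a quarter of the excitation power, 2 × 2 binning, one to three planes and 15 to 20 minute intervals. Avoid violet light, use hardware autofocus and make sure illumination is off between exposures.
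2. If unimaged fields also suffer and the volume falls, evaporation is concentrating the medium, often most in the end wells. Humidify the gas, fill spare wells with water and keep the lid on, or overlay with culture-grade mineral oil. Weigh the chamber before and after, aiming to lose under 5% of the medium.
3. If unimaged fields suffer without volume loss, check pH and temperature. Bicarbonate medium turns alkaline without CO2, which a spare well containing phenol red will reveal. Verify the 5% supply, or use a CO2-independent medium. Measure temperature in a well with a probe, and prewarm the system for at least an hour.
4. If transfected cells also die in the incubator, the reporter or reagent is toxic. Use less DNA and reagent, change the medium after four to six hours and select dim cells. A stable, low-expressing line is the fallback.

Check also that the imaging medium contains the usual serum and glutamine, since phenol red-free formulations often omit glutamine. Conditions are acceptable when imaged cells divide about as often as the incubator controls. If that remains out of reach, track cells by transmitted light and take fluorescence images hourly.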